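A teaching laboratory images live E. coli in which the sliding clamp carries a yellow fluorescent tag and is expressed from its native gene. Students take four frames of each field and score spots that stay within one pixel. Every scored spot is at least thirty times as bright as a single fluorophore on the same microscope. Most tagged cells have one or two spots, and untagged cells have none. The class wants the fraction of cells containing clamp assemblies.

When foci are only a few molecules bright, free fluorescent protein can mimic them, sometimes in about a third of cells, and binding must be judged against a fluorophore-only strain. Laboratories differ on this, so check it whenever you score faint spots. Here, however, each spot holds dozens of fluorophores, far more than such faint background could supply. The usual analysis is therefore sound. Divide the number of cells with spots by the number examined, use the untagged cells to exclude autofluorescence, and report the result with its variation between cultures.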